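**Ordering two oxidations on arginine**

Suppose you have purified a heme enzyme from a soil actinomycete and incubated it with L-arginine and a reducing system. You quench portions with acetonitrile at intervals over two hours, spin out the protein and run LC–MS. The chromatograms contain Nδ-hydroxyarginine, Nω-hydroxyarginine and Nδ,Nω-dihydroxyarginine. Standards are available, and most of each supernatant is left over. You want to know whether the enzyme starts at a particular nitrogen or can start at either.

Before drawing any arrows, find out what the supernatants do on standing. Dihydroxyarginine can revert to monohydroxyarginine without enzyme. If it loses the hydroxyl installed first, it leaves an isomer the enzyme may never have made. An ordered enzyme then looks unselective, and double hydroxylation is underestimated. A no-enzyme control cannot expose this, because it contains no dihydroxy product.

1. Measure every time point after the same short delay from quenching, with an internal standard to correct for drift and evaporation. Repeat the reaction if your samples have already waited.
2. Quantify the isomers separately. They can coelute, so use diagnostic MS/MS fragments verified with standards.
3. Keep those same protein-free supernatants at room temperature, and reinject them after several hours, a day and a week.
4. Identify whatever grows as dihydroxyarginine shrinks. This is the central observation, since anything that grows with the enzyme gone has a nonenzymatic source.
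5. Ask whether that source explains the fresh samples. Assuming first-order decay, fit calibrated dihydroxy concentrations to D(t) = D₀exp(−kt). For each isomer, calculate f as isomer gained divided by D lost. Breakdown contributes roughly f·k·∫D dt, where the integral is the area under the dihydroxy curve through incubation and handling. A clear excess suggests another source, although decay may differ before quenching.
6. Offer each monohydroxy isomer to the enzyme, and inspect the earliest time points. An intermediate should be converted onward, whereas a breakdown product should lag behind dihydroxyarginine.

If the Nδ isomer leads and the Nω isomer grows on standing, draw arginine → Nδ-hydroxyarginine → dihydroxyarginine. Add a dashed arrow to the Nω isomer labeled "proposed nonenzymatic breakdown." A direct arrow from arginine to that isomer needs independent evidence.

Support for this route is limited, and disappearance over a week says little about two hours. Steps 5 and 6 test how much it matters for your enzyme.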